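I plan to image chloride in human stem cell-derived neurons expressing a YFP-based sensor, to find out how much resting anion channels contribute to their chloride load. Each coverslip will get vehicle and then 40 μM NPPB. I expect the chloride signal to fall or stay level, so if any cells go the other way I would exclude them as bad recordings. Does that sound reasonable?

Excluding those cells could discard real chloride accumulation. NPPB raises the resting chloride signal in cultured mouse hippocampal neurons, so regard a rise as possible in your human cells without assuming it. Low external chloride removes the mouse response, though only a few cells, with no pH readings, support that.

Keep any rising cells, and repeat the treatment with bath chloride reduced to 8 mM by gluconate substitution. A surviving rise calls for pH and optical checks. Count a rise that vanishes as probably chloride, and include those cells in your estimate.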